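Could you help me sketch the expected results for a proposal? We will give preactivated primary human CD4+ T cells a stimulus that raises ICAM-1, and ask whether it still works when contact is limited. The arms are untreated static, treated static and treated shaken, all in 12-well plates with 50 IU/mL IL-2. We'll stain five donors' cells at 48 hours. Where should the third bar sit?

That bar has no starting point of its own. When the method for removing an interaction also moves the baseline, an intact response can look like a failed one, because it begins from somewhere else. Your shaken cells could respond fully to the stimulus and still end up level with the untreated static cells. You would then conclude, wrongly, that the response requires contact.

I would draw it below the treated static bar. Days of mild shaking can reduce ICAM-1, and CD25 too, on activated CD4+ cells even with IL-2 present, while leaving them able to upregulate both. Label the gap as schematic, since there is no established effect size and experience varies among labs.

Add an untreated shaken arm, drawn below the untreated static one, and test that prediction in a pilot. Split each donor's activated cells at equal density and volume, and measure both markers' intensities then and at 48 hours. Use the pilot's mean and spread to decide whether five donors are enough. To judge the stimulus, compare log2(treated / untreated) in shaken wells with the same donor's ratio in static wells.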